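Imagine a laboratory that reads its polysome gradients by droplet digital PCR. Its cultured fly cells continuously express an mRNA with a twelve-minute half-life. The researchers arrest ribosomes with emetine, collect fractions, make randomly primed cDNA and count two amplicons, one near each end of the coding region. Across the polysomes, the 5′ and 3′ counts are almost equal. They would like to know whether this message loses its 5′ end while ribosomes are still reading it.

You might answer no, but think about what the instrument counts. An intact molecule contributes to both assays, and a molecule missing its front end contributes to just one. As long as transcription replenishes the intact pool, you are looking for a small difference between two large numbers. The same excess of full-length RNA hides fragments on a blot.

So stop transcription for about one half-life before you freeze the ribosomes. Existing messages move into decay, nothing replaces them, and fragments become a larger share of what remains. You need no nuclease knockdown and no new construct.

First, add actinomycin D to 5 µg/mL. Twelve minutes later, with that drug still present, add emetine to 100 µg/mL. Harvest after another ten minutes, lyse in hypotonic buffer containing 0.2% Triton X-100, and spin the cleared extract through 15–40% sucrose. Then measure both amplicons in every fraction, using intact RNA to correct for unequal reverse transcription. You are looking for an excess of 3′ counts in the polysomes.

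Why not wait longer? The full-length fraction is roughly 2^(−t/half-life). Twelve minutes leaves half, but 48 leaves only about 6%.

Now for the controls. Make sure that actinomycin D has not changed the absorbance trace. Substitute harringtonine, at 2 µg/mL for five minutes, for emetine, and see whether the RNA moves to lighter fractions as translated RNA should. Because PCR does not show fragment length, confirm the shortened species on a Northern blot.

The evidence for this schedule is narrow and qualitative, so compare twelve minutes with six and with emetine alone. Choose whichever gives the clearest 3′ excess with enough copies to count. And remember that you raised the proportion of fragments on purpose. However precise those counts look, they give you neither steady-state abundance nor a decay rate.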